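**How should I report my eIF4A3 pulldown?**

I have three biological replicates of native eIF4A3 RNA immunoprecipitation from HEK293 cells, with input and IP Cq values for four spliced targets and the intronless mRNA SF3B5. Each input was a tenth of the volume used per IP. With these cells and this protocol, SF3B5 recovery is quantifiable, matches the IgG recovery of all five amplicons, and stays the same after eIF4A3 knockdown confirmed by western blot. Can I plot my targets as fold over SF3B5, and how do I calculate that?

Yes, you can use SF3B5 as planned.

An intronless reference causes trouble when the protein actually binds it. In human cells, eIF4A3 and Casc3 crosslink to single-exon RNAs above control levels, so dividing by an untested one can cancel real signal. Your reference, however, comes down no better than it does with IgG and does not respond to knockdown. That is what a true negative should do. Your amplicons also share a similar IgG recovery, so it represents their background well.

The usual calculation goes as follows.

1. Inspect the no-RT wells. SF3B5 primers cannot distinguish cDNA from genomic DNA, so these wells should be blank or far later than the samples.
2. Confirm that each primer pair amplifies with close to 100% efficiency, then average the technical replicates.
3. For every amplicon, calculate percent input = 100 × f × 2^(Cq_input − Cq_IP). Here f is the input volume divided by the lysate volume per IP, which is 0.1 for you.
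4. Within each biological replicate, divide the target's percent input by that of SF3B5.
5. Take log2 of these ratios, and plot the three values with their mean. Run any statistics on the log values.
6. Label the axis "log2 enrichment over SF3B5" and report the underlying recoveries. Include the IgG and knockdown data so that readers can see why you chose this reference.

Labs get mixed results with intronless transcripts, and your validation applies to this transcript under these conditions. If you change the cell line or antibody, or add crosslinking, check it against IgG and knockdown again. For the data you have now, go ahead and make the plot.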